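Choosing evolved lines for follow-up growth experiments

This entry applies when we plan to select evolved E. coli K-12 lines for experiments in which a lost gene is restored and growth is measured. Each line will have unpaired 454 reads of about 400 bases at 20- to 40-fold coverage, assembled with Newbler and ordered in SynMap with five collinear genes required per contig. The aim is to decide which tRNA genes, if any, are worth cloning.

Do not build the cloning list from genes absent in the ordered draft. This pipeline shows about 46 of K-12's 86 tRNA genes without any real loss, so most of that list could be wasted work.

1. Save the raw reads and all contigs, including unplaced ones. The ordered sequence alone cannot show where a gene disappeared.

2. Run one tRNA predictor, with identical settings, on the finished reference, all contigs and the ordered sequence. This keeps annotation differences from passing as losses.

3. Align the draft to the reference and make one row per tRNA locus, with a column for each scan. This is the most important step. A gene found in the reference but on no contig is missing from the assembly, while one found only on an unplaced contig was dropped during ordering.

4. Mark which missing genes belong at contig breaks. Expect nearly all to do so, about two thirds in tandem tRNA clusters and a quarter in rRNA operons. Our bet is that the reads are too short to get across these repeats. Label such loci unresolved.

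5. Keep any unplaced contigs carrying tRNAs. This is a first try at recovery, since we can only suspect that some genes survive there as collapsed copies.

6. Search the raw reads for every missing gene, giving priority to isolated genes away from breaks. Reads joining the two flanks, with none containing the gene, support a real deletion.

7. Do not repeat the same sequencing to fill the table, because the shortfall persists at 50-fold coverage. If an unresolved locus matters, give repeat-spanning reads a go on one line and confirm recovery before sending others.

Clone only genes whose deletion the reads support, and leave unresolved loci off the list.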